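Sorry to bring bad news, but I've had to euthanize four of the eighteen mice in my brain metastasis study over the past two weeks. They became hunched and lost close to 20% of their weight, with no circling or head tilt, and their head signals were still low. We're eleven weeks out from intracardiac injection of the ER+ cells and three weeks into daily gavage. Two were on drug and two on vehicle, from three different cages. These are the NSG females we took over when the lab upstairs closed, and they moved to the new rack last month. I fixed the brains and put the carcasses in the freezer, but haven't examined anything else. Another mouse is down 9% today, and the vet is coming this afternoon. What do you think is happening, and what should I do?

If these mice are on estradiol, my first bet is urinary retention with kidney damage or infection, which is common by eleven weeks. Otherwise, gavage injury leads in young mice, and body metastases or age-related illness in old ones. Losses in both arms argue against the drug, and you were right to euthanize.

Hold today's mouse's dose, provide warmth and wet food, and check that the rack's water flows. Call the vet immediately for a tense bladder, labored breathing or marked lethargy. This afternoon, work through these together:

- For estradiol toxicity, look for urine scald, a distended bladder, stones and hydronephrosis. If present, reduce or remove estradiol across both arms.
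- For gavage injury or vehicle intolerance, look for esophageal tears, aspiration or gut distension. Flexible needles, 5 mL/kg volumes or reformulation can help.
- Inherited NSGs may be old or carrying opportunistic infections, so get birth dates and health reports, and culture any lesions.
- Metastases elsewhere could explain illness with low head signals. In mice over a year old, some ER+ lines grow in the body without estradiol, even after ovariectomy. Review the whole-body images and inspect liver, lungs and bones. If signal is rising, add an endpoint for body burden.

The quickest answer is a fresh necropsy with cultures, BUN, creatinine and calcium on the next mouse euthanized. Start thawing the carcasses too, since stones and masses survive freezing, and refrigerate future ones.

Weigh everyone daily and agree on an earlier endpoint, around 15% loss. The study may well be salvageable, but record these four as cause undetermined rather than brain metastasis deaths.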